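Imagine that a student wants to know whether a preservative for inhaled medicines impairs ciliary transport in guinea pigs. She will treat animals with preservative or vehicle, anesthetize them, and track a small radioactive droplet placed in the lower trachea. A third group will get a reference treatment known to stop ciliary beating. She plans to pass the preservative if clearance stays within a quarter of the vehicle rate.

Question 1: How could a harmful preservative pass?

Answer: Breathing can carry liquid tracer out of an airway without help from cilia. Mice with motionless cilia can lose only about a fifth of their clearance, which would meet her criterion. Evidence from different labs is mixed, and she needs to find out what happens in her guinea pigs.

Question 2: How should she find out?

Answer: She should image vehicle and reference animals both breathing and freshly euthanized. The latter stay at 37°C, receive tracer right after death, and are imaged within about 30 seconds. If reference animals clear well only while alive, breathing is hiding their defect. If they scarcely clear alive, her original design stands.

Question 3: If breathing does hide the defect, can she subtract the live reference rate?

Answer: No. Breathing may contribute much less when cilia work, so it cannot be treated as a fixed background. Provided her vehicle animals retain most of their clearance after death, she should test the preservative in freshly euthanized animals and compare the initial five-minute slopes of percent cleared.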